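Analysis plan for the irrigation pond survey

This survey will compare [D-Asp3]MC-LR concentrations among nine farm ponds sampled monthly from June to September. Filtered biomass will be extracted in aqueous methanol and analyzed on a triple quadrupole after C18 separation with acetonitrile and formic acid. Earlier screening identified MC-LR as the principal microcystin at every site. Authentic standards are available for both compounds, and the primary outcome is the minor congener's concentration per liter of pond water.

The primary outcome will be calculated from 981.5 → 539.3, with 375.2 required as the qualifier and 599.4 as supporting evidence. The generic products 135.1 and 213.1 will not establish identity. Isomers demethylated on the Adda backbone share them and may coelute, raising the apparent concentration without failing retention or ratio criteria.

Every injection will include 553.3, 361.2 and 585.3, the counterparts displaced by 14 Da. Samples showing all three at the analyte's retention time will be flagged for dmAdda variants. This assignment will be tentative, as it has not been confirmed with authentic standards.

Validation will establish separation from [Dha7]MC-LR, which contributes to 539.3 and elutes approximately with MC-LR. Quantitation limits will be determined on the selective transitions, with longer dwell times if sensitivity is inadequate.

Because the prevalence of the variants is uncertain, each pond extract will be quantified independently on 539.3, 375.2 and 135.1. Disagreement between the first two will prompt review, while a surplus on 135.1 will suggest additional isomers. Values obtainable only from 135.1 will be reported as summed isomers and excluded from the congener comparison.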